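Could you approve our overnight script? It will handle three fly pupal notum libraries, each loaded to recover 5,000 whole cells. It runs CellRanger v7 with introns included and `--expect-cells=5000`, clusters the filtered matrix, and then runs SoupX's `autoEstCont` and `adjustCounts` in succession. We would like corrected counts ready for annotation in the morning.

Nothing in this chain checks which items are accepted as samples before they are used to measure background. Should some consist of little else, the measurement is likely to run high, and the correction will eat into signal.

Your `--expect-cells` setting guides the caller but imposes no cap. CellRanger v7 can still accept thousands of extra low-UMI barcodes, which can inflate SoupX's estimate severalfold, probably because many are empty droplets. You would then annotate cells stripped of real expression.

Make the script stop after calling. For any library with well over 5,000 calls and a separate low peak in log UMIs, rerun with `--force-cells=6000`, increasing this if none of the peak remains visible. Choose each library's threshold at its trough, and drop what lies below unless it has markers of its own. Recluster, supply the complete raw matrix, and read the estimate before allowing `adjustCounts` to run.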